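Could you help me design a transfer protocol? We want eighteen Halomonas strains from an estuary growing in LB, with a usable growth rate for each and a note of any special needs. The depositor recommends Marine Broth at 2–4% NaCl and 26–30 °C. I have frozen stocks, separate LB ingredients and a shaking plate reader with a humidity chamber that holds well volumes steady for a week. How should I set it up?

Most people would warn you about evaporation over long runs, but your chamber takes care of that. The weak point is that all your guidance was written for the medium you are leaving. How much of something a cell requires may be conditional on the rest of its diet and environment, so faithfully reproducing one value doesn't guarantee equivalent conditions.

The value you'd be tempted to reproduce is the depositor's 2–4% NaCl, and that lies in the range where matched transfers most often fail. You could lose several growth curves and enter "needs marine minerals" against strains that need no such thing.

For Halomonas, the salt requirement depends on the base, and in LB it is often higher. We don't know why, but NaCl alone, at 8%, restores growth in about three quarters of these cases.

Weigh out 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, whatever the strain sheet says. Prepare a 20 g version as the fallback, or run it alongside. Preculture at 28 °C in each test medium, with Marine Broth to show viability, and allow two weeks from frozen. Start replicate curves at OD600 0.05, blank each salt level separately, and read to stationary phase, usually two to six days. Choose the level for each strain on both rate and maximum density.

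A strain that fails at 8%, 2% and its listed level stays in Marine Broth. Name a special nutrient only if supplying it restores growth.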